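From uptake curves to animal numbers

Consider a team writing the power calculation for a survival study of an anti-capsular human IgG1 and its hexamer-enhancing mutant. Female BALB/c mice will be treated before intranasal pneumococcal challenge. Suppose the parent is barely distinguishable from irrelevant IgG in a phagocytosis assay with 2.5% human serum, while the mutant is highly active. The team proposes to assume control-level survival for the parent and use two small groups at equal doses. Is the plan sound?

The plan is unsound because its assumed effect size depends on the parent failing in mice. A wild-type anti-capsular IgG1 can be almost silent in dilute human serum and still promote uptake in mouse serum and protect animals. This holds for Dob1 and its E345K mutant in female BALB/c mice, and is a real possibility for a similar pair. Required numbers rise steeply as a difference shrinks, so halving the expected survival gap calls for roughly four times as many mice.

The team should first complete its human screen, which can still rank the antibodies correctly. Fluorescent bacteria are opsonized for 20 minutes at 37°C with twofold antibody dilutions in 2.5% IgG/IgM-depleted serum. They are then shaken for 30 minutes at 37°C with one human neutrophil per ten bacteria and read by flow cytometry. The result is confirmed in 5% normal serum.

Next, both antibodies are titrated against the challenge strain in human and BALB/c serum, at 2.5% and one higher concentration, with the same neutrophils. Raw fluorescence is compared alongside no-antibody, irrelevant-IgG and heat-inactivated controls. If either change of serum narrows the gap, the calculation should assume a smaller advantage. If all mouse-serum wells are negative, that serum's complement activity needs checking. Mouse serum has not been shown to forecast protection better, so this plate alone should eliminate no candidate.

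Finally, the parent goes into mice at two doses, regardless of the plate. A workable design gives buffer, 100 µg of mutant, 100 µg of parent or 300 µg of parent intraperitoneally three hours before challenge, with bacteremia measured at 24 hours and survival followed for seven days. The mutant can do better at equal doses while the tripled parent does about as well, which gives a rough potency ratio.

The team should adopt these four groups and recalculate its numbers for a parent that may protect.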